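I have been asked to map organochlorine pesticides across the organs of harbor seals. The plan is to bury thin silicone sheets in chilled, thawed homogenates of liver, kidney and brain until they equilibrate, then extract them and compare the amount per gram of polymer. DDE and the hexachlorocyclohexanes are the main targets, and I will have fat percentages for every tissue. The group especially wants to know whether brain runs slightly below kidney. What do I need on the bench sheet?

The detail that matters is that we want a small contrast between brain and kidney, from sheets in direct contact with both. Silicone absorbs lipid along with its pesticides, and gains about half as much weight in brain as in kidney. That could create the very difference we are looking for. Brain is the fattier organ, so adjusting by fat percentage would push me the wrong way.

I need columns for the clean, dry mass, m, and the mass after wiping, briefly rinsing with water and drying. The gain divided by m is f. Triplicates and blanks for each organ will tell me whether gains clear the weighing noise and equal the extractable lipid after blank subtraction.

My opening choice, which may yet give way to organ means if noise dominates, is each sheet's own f in C = A / [m(1 + Kf)]. A is the blank-corrected amount and K the lipid/PDMS partition coefficient. The rough default of 23 doesn't apply to hexachlorocyclohexanes, so I'll look theirs up. I will judge the contrast only on checked, corrected values.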